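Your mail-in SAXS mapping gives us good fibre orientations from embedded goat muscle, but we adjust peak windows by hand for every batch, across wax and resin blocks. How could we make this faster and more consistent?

I'd replace the manual windows with one automatic fit per batch, using separate presets for wax and each resin. Processing changes both shrinkage and background, which is probably why the windows keep moving.

1. Reduce every frame to the same grid of q and azimuth, with about 72 angular bins, and save it so reruns are quick.
2. Subtract a background from tissue-free medium in each block, scaled for transmission. Exclude the paraffin reflections, typically starting around 1.3 to 1.8 nm⁻¹, since wax crystals have their own orientation.
3. Subtract the along-fibre profile from the across-fibre profile and average over the strongest tissue pixels, which cancels isotropic background.
4. Fit that average with the two filament peaks on a smooth baseline, and set each window to the centre plus or minus one full width at half maximum. For wax or Technovit 9100, start near 0.25 and 0.43 nm⁻¹, about 1.4 times the native positions, with generous bounds.
5. Calculate orientation from the second Fourier harmonic of the azimuthal intensity, flagging weak signals and fits that hit their limits.

Add collagen windows only where summed meridional profiles show peaks, since Technovit 9100 can erase them while sparing the muscle peaks.

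If you only need direction, try one broad, fixed low-q band per medium first, because diffuse equatorial scattering often gives the same angle without any peak fitting.

Validate either approach against a few batches you've tuned by hand, aiming for agreement within about five degrees, then freeze the settings. Leave a margin of bare medium on future samples so each carries its own blank.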